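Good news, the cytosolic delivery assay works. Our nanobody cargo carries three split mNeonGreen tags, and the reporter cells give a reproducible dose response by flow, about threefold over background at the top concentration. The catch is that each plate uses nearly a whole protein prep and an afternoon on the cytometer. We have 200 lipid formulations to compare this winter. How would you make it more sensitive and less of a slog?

I'd switch the screen to split NanoLuc, with one HiBiT tag on the nanobody and cytosolic LgBiT in the cells. Background is far lower, plates read in minutes, and 384-well format cuts protein per well about fourfold from 96.

Pilot it on a few formulations you've already ranked, titrating cargo downward. Use live-cell substrate, since lysis releases endosomal cargo. Wash and add the DrkBiT competitor to suppress extracellular signal, and measure viability, because toxic lipids can mimic delivery.

Two doses in triplicate fit on four or five plates. Use one pooled protein batch and a reference formulation on every plate, then confirm the best ten by flow.

If you keep fluorescence, check that three tags beat one. Native mNeonGreen3A repeats add little, probably because they stick together. Trim each Asp-Met-Met tail and try one or two terminal aspartates, with or without tyrosine at position 12. Compare variants by transfection as arrays beside yours, since single tags hide the defect.

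If recloning is out, sort your reporter cells for high large-fragment expression, shrink the volumes and borrow a plate autosampler.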